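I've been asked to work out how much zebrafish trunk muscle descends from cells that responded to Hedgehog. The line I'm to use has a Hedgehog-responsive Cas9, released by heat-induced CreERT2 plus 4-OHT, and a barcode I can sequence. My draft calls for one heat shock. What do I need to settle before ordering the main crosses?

One shock might undercount. In the Notch-responsive equivalent it leaves most brain barcodes unedited, while early heating plus cycling edits most. That benefit isn't established for Hedgehog, so I'll split a clutch with matched 4-OHT (10 µM).

Half get my draft treatment. Half get 35 minutes at 37°C at 8 hours and drug overnight. From 24 hours, they get 16 cycles (37°C for 25 minutes, 28.5°C for 45), fresh drug after the fourth, and four final hours in drug.

At three days I'll sequence muscle from several double-transgene carriers per group, ignoring Cas9 fluorescence, and use whichever schedule edits more.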